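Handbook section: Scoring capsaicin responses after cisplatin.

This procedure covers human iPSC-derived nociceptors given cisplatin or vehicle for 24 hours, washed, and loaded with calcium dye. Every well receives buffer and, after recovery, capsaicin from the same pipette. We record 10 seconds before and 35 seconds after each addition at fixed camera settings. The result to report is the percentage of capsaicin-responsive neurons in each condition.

1. Subtract the preceding baseline from each smoothed peak to obtain ΔF, so that earlier drift is not scored.
2. Before comparing conditions, fix a boundary, C, between pooled untreated buffer noise and unmistakable capsaicin responses. Untreated wells are used because chemotherapy can make neurons respond to pipetting itself.
3. Calculate mean + 3 SD of buffer ΔF across each well's cells, to follow local noise.
4. **Use that value or C, whichever is lower, as the well's capsaicin cutoff.** Otherwise, buffer responses in just a tenth of cells lift the cutoff to about a full response, concealing sensitization.
5. Report buffer responses above C as a separate percentage, because a cutoff built from them would hide them.
6. Recount among buffer-negative neurons, which are a selected subset, and include TRPV1 antagonist wells, since capsaicin delivery also stimulates mechanically.
7. Vary C and confirm that the conclusion holds, as the rule rests on one culture system. Inspect noisy wells for false positives, and do not use it where noise and responses overlap heavily.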